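How can a filter lose real signals without anyone noticing? In today's reading on mass spectrometry, a default intensity cutoff keeps most compounds' main ions while deleting the weaker related ions needed to work out their masses. The strong cases get through, so a rule biased against faint ones appears sound.

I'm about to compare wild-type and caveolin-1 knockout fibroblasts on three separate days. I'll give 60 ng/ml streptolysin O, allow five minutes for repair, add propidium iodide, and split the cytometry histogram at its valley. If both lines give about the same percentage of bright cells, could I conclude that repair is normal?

My rule also registers only strong signals, so it would be silent about weak ones. Bright cells are my main ions, and incompletely resealed cells are the companions lost beneath the cutoff. Equal percentages would argue against gross failure at that dose, but I might wrongly clear a knockout with a partial defect. The record across labs is mixed, so I must look for myself.

I'll overlay the histograms to see whether the knockout's dim peak moves right or grows a shoulder, and place my gate just above each line's no-toxin peak. Because five minutes at a low dose may let stragglers reseal, I'll also compare the lines after one to two minutes across 50–300 ng/ml before calling repair normal.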